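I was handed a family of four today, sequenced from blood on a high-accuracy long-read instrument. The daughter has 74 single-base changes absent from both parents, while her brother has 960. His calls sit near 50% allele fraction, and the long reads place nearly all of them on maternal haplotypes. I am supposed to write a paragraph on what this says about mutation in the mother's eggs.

I can't blame her eggs on phasing alone. If most of her blood cells have deleted a segment that he inherited, her ordinary variants would look exactly like this, whatever the read length. His sister may simply have received the other haplotype.

So I'll first plot his calls by coordinate. If one region holds the excess, I'll check whether his mother lacks heterozygosity there relative to other samples and retains occasional reads with his alleles. If so, I'll mask it and compare what remains with the age expectation. Only a dispersed excess would support hypermutation.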